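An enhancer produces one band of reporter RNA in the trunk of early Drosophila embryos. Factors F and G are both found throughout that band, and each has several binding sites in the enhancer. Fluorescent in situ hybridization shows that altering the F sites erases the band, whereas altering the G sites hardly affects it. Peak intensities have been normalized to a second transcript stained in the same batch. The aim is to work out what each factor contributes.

A band's intensity arises from activating inputs, reduced by whatever repression is able to operate. As a simple model, let S be unrepressed output, a the fraction of activation remaining without F sites, r the fraction G can suppress, and p the fraction of that suppression F prevents. Then:

- The wild type gives S[1 − r(1 − p)].
- The G mutant gives S.
- The F mutant gives aS(1 − r).
- The double mutant gives aS.

Pure activation (a = 0, r = 0) and pure protection (a = r = p = 1) predict identical single mutants. They differ only in the double, which gives zero or S respectively. Therefore, build it and stain all four together before assigning either role.

G mutant minus wild type equals Sr(1 − p). Double minus F mutant equals aSr. A negligible first difference with a clearly positive second implies that F blocks repression. Two positive differences indicate ordinary repression. No rescue leaves activation plausible, without excluding another repressor.

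These equations describe the sites' effects and establish neither the bound proteins nor their mechanism.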